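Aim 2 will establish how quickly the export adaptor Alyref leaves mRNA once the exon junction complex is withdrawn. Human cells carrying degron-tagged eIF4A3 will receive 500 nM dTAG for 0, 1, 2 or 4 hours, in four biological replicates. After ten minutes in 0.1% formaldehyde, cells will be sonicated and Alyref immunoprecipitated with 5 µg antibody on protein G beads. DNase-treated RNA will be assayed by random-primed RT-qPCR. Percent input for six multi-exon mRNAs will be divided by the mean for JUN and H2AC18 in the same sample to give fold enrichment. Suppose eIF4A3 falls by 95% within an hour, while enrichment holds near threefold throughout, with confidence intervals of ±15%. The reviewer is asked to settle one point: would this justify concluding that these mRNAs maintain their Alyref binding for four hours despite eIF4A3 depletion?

A flat ratio is persuasive only if losing Alyref would have lowered it, so let's see whether we know that. If the assay's floor is one, halving specific binding would take threefold to twofold, well outside ±15%. Precision therefore looks adequate. Ten minutes of fixation is also short against the three hours that follow depletion.

Could the remaining eIF4A3 be enough? If we assume a million copies per cell, 50,000 remain, which could matter if they are preferentially locked onto RNA. That would limit a claim of independence from the junction complex, but the stated claim is only about depletion, so we can let it pass.

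Next comes the denominator. JUN and H2AC18 are intronless, so they should lack splicing-deposited junction complexes, but Alyref can reach such RNAs through cap-binding and other factors. Illustrative recoveries of 3% and 1% give the same answer as 0.6% and 0.2%, despite an 80% loss. This requires closely matched declines at every time, so I would not predict it, although a general loss of available Alyref could produce it.

What our precision estimate really took for granted was the floor of one. Different RNAs stick to beads and antibody to different degrees, depending on their length and protein packaging, and sonication need not equalize that. Suppose the references come down at 0.05% of input. A target background of just 0.15% would then supply the whole enrichment. If specific binding contributed a tenth of the target signal, its complete loss would stay within our interval. Such backgrounds are plausible, especially against the modest yield expected from light crosslinking, and nothing in the design measures them. Dividing by input corrects for abundance and DNase removes DNA, but neither removes this bias, and four replicates would simply reproduce it.

So no, I am confident that this result alone would not justify the conclusion, although binding might truly persist. We should add a matched immunoprecipitation from Alyref-depleted cells to establish each transcript's floor, and report target and reference percent input separately at every time, corrected with an external recovery spike. Target recovery that stays steady and well above that floor would support maintained binding.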